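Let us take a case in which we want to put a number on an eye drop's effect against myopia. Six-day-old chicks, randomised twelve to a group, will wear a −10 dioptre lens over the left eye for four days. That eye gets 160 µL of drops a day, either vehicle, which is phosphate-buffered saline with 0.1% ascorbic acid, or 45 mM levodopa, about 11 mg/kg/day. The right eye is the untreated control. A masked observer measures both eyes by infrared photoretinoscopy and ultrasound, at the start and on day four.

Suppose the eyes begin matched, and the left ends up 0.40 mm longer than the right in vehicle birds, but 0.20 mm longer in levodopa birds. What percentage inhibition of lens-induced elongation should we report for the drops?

The calculation uses the right eye to represent normal growth in both groups, so the main question is whether absorbed levodopa changes that eye. Some drug will reach the circulation, and its effect would not cancel, because only one group receives it. However, dilution through the body leaves the fellow eye far less exposed than the dosed eye, and dopaminergic treatment generally affects induced elongation much more than normal growth. A slowing of 0.02 mm would shift the estimate by about five percentage points. Making the benefit disappear would require the right eye to grow an extra 0.20 mm, which is implausibly large and opposite to the expected direction.

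Lens wear can also influence the fellow eye, but such coupling is usually small beside 0.40 mm. Both groups wear the same lens, so a shared shift cancels from the 0.20 mm treatment difference and only slightly alters the denominator. The planned measurements allow right-eye growth to be compared between groups directly.

The figure to report is (0.40 − 0.20)/0.40, or 50% inhibition of lens-induced axial elongation relative to vehicle over four days, measured as the interocular difference.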